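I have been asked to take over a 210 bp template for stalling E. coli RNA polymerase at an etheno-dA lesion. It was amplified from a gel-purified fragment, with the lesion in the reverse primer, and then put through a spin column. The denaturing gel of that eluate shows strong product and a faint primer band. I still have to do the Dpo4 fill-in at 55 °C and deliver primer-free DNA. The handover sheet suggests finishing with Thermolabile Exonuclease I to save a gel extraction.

That faint band means primers got through the column and will be sharing a tube with Dpo4 and dNTPs. At 55 °C, their short matches to one another should mostly fall apart. When I drop to 37 °C for digestion, those matches can hold, and Dpo4 will still be working. If I simply add exonuclease, I start a race between destroying primers and extending them into dimers, and I have no grounds for expecting digestion to win. The dimers would be duplexes, safe from Exonuclease I, so the primer band could vanish while the prep stayed contaminated.

I therefore need the polymerase and nucleotides gone first. A quick heat treatment will not kill a thermostable enzyme, so it has to be another column. I would omit it only if the primers were undetectable with a sensitive stain.

I will have the column ready and purify the reaction the moment it leaves 55 °C. I will make the eluate up to 100 µl in 1X ThermoPol to restore magnesium, keeping a few microlitres as my undigested control. The cooled sample then gets 0.5 µl of Thermolabile Exonuclease I and 4 minutes at 37 °C. It waits on ice while the block climbs to 80 °C, and goes back for 1 minute. I will finish with one more column, two washes, and elution into 10 mM Tris-HCl, pH 8.0. The starting DNA was a purified fragment, so there is no plasmid to force a gel extraction.

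I cannot predict how much dimer this pair would make, since the warning comes from a single lab and has no numbers attached. I will judge my prep against the control on native and denaturing gels, looking for intact template, no primers and nothing new between them. If something new is there, I will gel-purify instead of digesting again.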